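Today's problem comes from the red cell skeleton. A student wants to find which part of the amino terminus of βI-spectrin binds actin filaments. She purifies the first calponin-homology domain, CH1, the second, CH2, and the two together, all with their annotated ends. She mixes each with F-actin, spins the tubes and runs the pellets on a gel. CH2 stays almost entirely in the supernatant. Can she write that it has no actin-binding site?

She needs one more protein first: CH2 with its first helix deleted. We cut between domains to preserve folding, but if a domain contains its own inhibitor, every tidy construct of that domain contains it too. In βI-spectrin, the first helix of CH2 suppresses binding. Taking away CH1 leaves that helix in place, whereas taking away both exposes actin binding.

So she should locate the helix on a structure or alignment and start her new fragment just after it. She keeps the tag and the far end identical to those of her intact CH2, then spins the two at equal concentrations, with and without filaments. The tubes without actin matter, because a cut domain may aggregate and pellet by itself. If only the shortened protein comes down, and only with actin, she has evidence for a masked site. Whether cells use it is a separate question.

Remember this when you design two-hybrid preys as well. The inhibitor travels with the fragment, whichever assay you put it in.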